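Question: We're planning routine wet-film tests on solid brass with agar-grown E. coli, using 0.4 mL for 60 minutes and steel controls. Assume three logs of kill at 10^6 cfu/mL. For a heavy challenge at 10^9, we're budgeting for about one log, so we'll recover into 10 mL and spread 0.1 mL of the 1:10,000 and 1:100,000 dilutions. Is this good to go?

Best answer: Your dilutions assume that more cells will blunt the action of a solid surface. That is reasonable for an agent added once, which the cells can soak up. A material that goes on shedding its agent may never run short.

Brass holds a large store of copper, and could behave this way. If the kill stays at three logs, you'll have 400,000 survivors per coupon, and your less dilute plate will average 0.4 colonies. You would lose the measurement, or mistake blank plates for complete killing.

On copper itself, agar-grown E. coli can lose roughly the same number of logs anywhere from 10^5 to 10^9 cfu/mL, probably thanks to ion replenishment and contact killing. The evidence is slim and other labs' results conflict, so treat it as a possibility to test on your alloy and at your exposure time.

Before running, widen the plating to cover undiluted through 1:100,000. Put 10^5, 10^7 and 10^9 cfu/mL in one experiment, all in 1/500 nutrient broth, with at least three independent cultures. Get the extra cells from extra plates, because liquid-grown cells survive copper better. Then fit log reduction against log density, treating coupons without survivors as lower bounds, and narrow your dilutions only once you know the slope.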